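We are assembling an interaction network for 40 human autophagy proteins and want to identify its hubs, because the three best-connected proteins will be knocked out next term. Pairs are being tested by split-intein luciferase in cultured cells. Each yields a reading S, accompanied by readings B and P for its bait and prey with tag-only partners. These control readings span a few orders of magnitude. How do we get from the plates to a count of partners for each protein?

Proteins that do not bind still produce light, and this background can rise much less than proportionally with B × P. Partner counts depend on modeling it correctly, since an expression bias affects every pair containing a given protein.

1. Chance encounters join the reporter halves. Taking B and P as proxies for abundance, simple mass action predicts a background of k(B × P).

2. Light output in cells need not follow that ideal, so leave the exponent free: background = k(B × P)^β.

3. Let binding multiply background by F, which is one for non-binders. Then S = F·k(B × P)^β.

4. Division gives S/(B × P) = F·k(B × P)^(β − 1). Expression cancels only when β is one. If β were two-thirds, a thousandfold larger product would incur a tenfold penalty. Scarce proteins would become false hubs, just as abundant ones would with raw readings.

5. Take base-ten logarithms and write α for log k. This gives log S = α + β·log(B × P) + log F.

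6. The last term vanishes for non-binders, so regressing their log S on log(B × P) estimates α and β. Run dozens of presumed negatives alongside the candidates and controls, across the same range of products, and fit only those. Autophagy proteins often bind each other, so use unrelated partners to build this set.

7. Solve for each candidate: log F = log S − α − β·log(B × P). This is its height above the background line.

8. Confirm that held-out negatives show no trend or curve in this score, and flag candidates beyond the fitted range.

9. Draw an edge wherever the score exceeds the negatives' 95th percentile, then count edges per protein.

About one non-binding pair in twenty will pass, and real interactions will be missed, sometimes because of tag orientation. Confirm the leading hubs' edges independently before making knockouts.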